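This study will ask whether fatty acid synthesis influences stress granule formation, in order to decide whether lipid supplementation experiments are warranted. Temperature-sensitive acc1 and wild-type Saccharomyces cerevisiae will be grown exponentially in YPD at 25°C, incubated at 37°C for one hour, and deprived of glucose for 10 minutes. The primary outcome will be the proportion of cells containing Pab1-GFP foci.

Heated and unheated wild type will be compared first, because the planned incubation itself inhibits these granules and could mimic a lipid requirement. If heated wild type remains poorly induced, the experiment will be repeated with 10 minutes in prewarmed 37°C medium. Since that exposure is not guaranteed to disable this allele, fatty acid synthesis will be measured independently. If synthesis persists, Acc1 will be depleted without heat and its loss verified by immunoblot. Supplementation will proceed only if confirmed loss of Acc1 function reduces granules while matched wild type forms them.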